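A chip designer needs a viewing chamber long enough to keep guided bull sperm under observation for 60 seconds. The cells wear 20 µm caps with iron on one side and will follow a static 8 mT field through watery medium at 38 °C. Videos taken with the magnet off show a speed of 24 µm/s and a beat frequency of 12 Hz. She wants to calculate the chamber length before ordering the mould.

A track is built from successive beats. If each advances the cell a distance d, at frequency f, then v = fd. Here d = 24/12 = 2 µm.

Taking length as 24 × 60 = 1,440 µm assumes that steering changes neither factor. However, the flagellum responds to constraints on the head. Cavity shape mainly sets f, while a static 5–10 mT field can increase d about 1.6-fold. Merely removing yaw from an unchanged beat adds only a few percent, so the remainder probably comes from an altered waveform.

With f unchanged, v(on)/v(off) = d(on)/d(off) ≈ 1.6. Therefore v(on) ≈ 12 × 3.2 ≈ 38 µm/s.

For observation time T, the required length is L = v(on)T cos θ, where θ is the angle between a helical path and its axis. Straight swimming needs about 2.3 mm, and would cross the shorter chamber in under 40 seconds.

The multiplier is not well established. Before ordering, she should toggle the field on individual swimmers, confirm that empty caps do not drift, and size the chamber from measured field-on progress, allowing for faster cells.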